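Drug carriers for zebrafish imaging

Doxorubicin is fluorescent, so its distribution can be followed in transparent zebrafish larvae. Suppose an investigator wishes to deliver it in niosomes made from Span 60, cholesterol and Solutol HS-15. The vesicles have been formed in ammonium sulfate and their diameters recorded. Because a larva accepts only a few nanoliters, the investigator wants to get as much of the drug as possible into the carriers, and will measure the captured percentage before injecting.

Most people would borrow the liposome conditions of 60 °C and neutral buffer. Both reduce entrapment here. Heat apparently drains the ammonium sulfate gradient, while neutral pH leaves little drug in its permeable, uncharged form. Instead, transfer the vesicles into 0.1 M Tris, pH 9.0, add doxorubicin promptly, and allow about an hour in darkness at room temperature. This buffer roughly doubles measured entrapment relative to PBS, although some uptake is independent of the gradient, as Tris-filled control vesicles will show. Evidence remains sparse, so verify the advantage on parallel aliquots.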